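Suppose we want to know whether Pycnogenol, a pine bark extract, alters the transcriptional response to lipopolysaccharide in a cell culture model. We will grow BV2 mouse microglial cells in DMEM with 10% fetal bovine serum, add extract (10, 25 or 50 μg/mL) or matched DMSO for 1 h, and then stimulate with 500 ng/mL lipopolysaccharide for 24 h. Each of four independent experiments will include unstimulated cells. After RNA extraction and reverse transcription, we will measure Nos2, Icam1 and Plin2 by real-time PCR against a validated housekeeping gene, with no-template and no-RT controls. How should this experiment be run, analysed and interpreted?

I picture a BV2 cell spending its first hour in modest amounts of polyphenol, some of it bound to serum protein. Lipopolysaccharide then arrives, TLR4 signals within minutes, and inflammatory transcripts rise over the next few hours. The stimulus stays in the well until lysis, so the cell should still be activated at harvest.

Could it be injured instead of modulated? Polyphenols can generate peroxide in DMEM, but 10 to 50 μg/mL in 10% serum is a range I would expect cells to tolerate. Modest cell loss would also be absorbed by normalising to the validated reference gene. Misleading results would require substantial injury, which a parallel live-cell count would reveal.

Could the response be over by 24 hours? Icam1 may be past its peak, but Nos2 and the lipid-droplet gene Plin2 should remain informative under continued stimulation. The timing limits my conclusion to that point without undermining the comparison.

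I would run the experiment as planned, keeping cells subconfluent and DMSO equal, at about 0.1% or less. I would add lipopolysaccharide without removing the extract, then rinse quickly and lyse directly in the wells, leaving little time for transcripts to change. Extract-only wells would helpfully show any baseline effects. After confirming clean controls and comparable amplification efficiencies, I would calculate ΔCt and compare each dose with lipopolysaccharide plus vehicle, using experiment as a block and Dunnett's correction. I would present fold changes as 2^−ΔΔCt with confidence intervals, using the stimulated vehicle as calibrator because resting Nos2 may be barely detectable.

Provided lipopolysaccharide induces each gene, I would read a dose-related decrease as the extract attenuating that gene's mRNA response at 24 hours, an increase as enhancement, and a flat result as no detectable effect. Claims about protein, nitric oxide or mechanism would need their own measurements.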